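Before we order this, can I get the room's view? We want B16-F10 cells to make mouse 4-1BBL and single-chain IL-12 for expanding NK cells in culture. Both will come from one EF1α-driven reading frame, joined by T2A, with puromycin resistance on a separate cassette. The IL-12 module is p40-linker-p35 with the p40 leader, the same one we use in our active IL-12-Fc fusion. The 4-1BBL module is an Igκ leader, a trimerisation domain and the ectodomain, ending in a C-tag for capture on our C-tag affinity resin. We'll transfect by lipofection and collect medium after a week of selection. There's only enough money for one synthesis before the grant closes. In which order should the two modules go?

Let's follow the ribosome along this reading frame and see what each protein looks like when it leaves. T2A separates the products by skipping a peptide bond near its own end, but it doesn't disappear. The upstream protein keeps about seventeen extra residues on its C-terminus, and the downstream protein begins with a proline.

Suppose 4-1BBL goes first. Its C-tag would then be followed by the T2A remnant. The resin recognises that tag only at the very end of a chain, because the free carboxyl group is part of what it binds. You could secrete perfectly good ligand and watch it run through the column. Adding a furin site wouldn't be a dependable rescue, since the leftover basic residues would also need trimming away.

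Now suppose IL-12 goes first. The remnant hangs from p35, which might worry us, except that the same module is active in your Fc fusion. Assuming the usual arrangement, it already tolerates something far larger at that end. Meanwhile, the proline lands on the Igκ leader. Leaders generally tolerate a small addition at the front, and it will be removed with the leader during secretion.

Could the second position cost you some ligand? It could, because some ribosomes drop off at T2A, but a lower yield can be made up by passing more medium over the resin. Failed skipping may also leave some fused product, though that is usually a minority and affects either order. Each module has its own leader, so neither relies on the other for entry into the secretory pathway. Puromycin resistance is translated separately and adds nothing to either protein.

So order IL-12 first, without a stop codon, then T2A, then the complete 4-1BBL module. Before paying, translate the final file and confirm that it stays in frame and stops immediately after the C-tag, with no residues contributed by a cloning site or the vector. I am very confident about this order, although the yield will only be known once you collect medium.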